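Does your negative control really do nothing? An adrenaline receptor mutant described as unable to signal still produces a sizeable calcium response in overexpressing cells. Little of it reaches the surface, but abundant production and amplification inside the cell probably make that little sufficient.

Fly geneticists face something similar with Draper, a receptor needed to prune developing neurons. A deletion long treated as a null leaves some protein, and pruning mostly proceeds, inviting a search for a second receptor. A true null disrupts pruning consistently. Each label promises an absence where there is only a reduction.

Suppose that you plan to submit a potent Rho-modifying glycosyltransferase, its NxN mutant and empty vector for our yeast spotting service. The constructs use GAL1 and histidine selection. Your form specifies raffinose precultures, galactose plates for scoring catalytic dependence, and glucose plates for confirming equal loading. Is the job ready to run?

We look closely whenever a plan uses repression or a small mutation as its zero. Whatever activity persists can dominate a sensitive assay, especially when the protein is plentiful. Your repressed wild type is comparable to the Draper deletion, with little protein but perhaps enough. Your induced mutant is comparable to the overexpressed receptor. Together they could make a true difference look like uneven loading, and catalysis look unnecessary.

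We would revise the form. Enzymes of this kind can inhibit on glucose, probably because GAL1 leaks, and galactose can stop even NxN from growing. Equal inhibition after induction doesn't demonstrate a noncatalytic mechanism. Send fresh, independent transformants kept in selective glucose, since raffinose relieves repression and may select suppressors. We will control loading by matching cultures at an OD600 of 1.0, then spot fivefold dilutions on both sugars. Compare wild type with NxN on glucose first, and base your conclusion on whichever plate shows the mutant growing and wild type inhibited.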